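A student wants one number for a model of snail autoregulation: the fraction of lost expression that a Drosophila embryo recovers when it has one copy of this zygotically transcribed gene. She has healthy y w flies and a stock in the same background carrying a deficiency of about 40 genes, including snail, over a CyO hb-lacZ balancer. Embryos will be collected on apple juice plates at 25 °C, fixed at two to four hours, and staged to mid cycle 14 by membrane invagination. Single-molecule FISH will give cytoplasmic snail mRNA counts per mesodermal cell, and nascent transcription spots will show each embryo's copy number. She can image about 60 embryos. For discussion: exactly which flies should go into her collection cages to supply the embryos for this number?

I need the ratio R of mRNA counts in one-copy embryos to those in normal two-copy embryos. Without compensation R is 0.5, so the recovered fraction is 2R minus 1, and any error in R is doubled.

The easy course is to cage the deficiency stock by itself. A quarter of its embryos would have no snail, half would have one copy, and the two-copy quarter would all be CyO homozygotes. Those may well reach cycle 14, but they are homozygous for the balancer's mutations and make a doubtful standard. Every egg would also come from a mother with half the dose of about 40 genes. Collecting y w controls separately would leave that maternal difference and add differences in handling.

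Crossing y w virgins to deficiency/CyO males gives every embryo a normal mother. But where does each paternal chromosome end up? The deficiency goes into the one-copy embryos, and CyO goes into every two-copy embryo. Half the snail alleles in my denominator would therefore sit on a balancer, which does not recombine into the shared background and may carry its own regulatory variants. Purely as an illustration, if that lowered control counts by 10%, a true R of 0.75 would read as 0.83, turning 50% recovery into about 67%. I don't know that CyO does this, but one extra generation removes the risk.

Would I miss the lacZ marker? Nascent spots already give copy number, and although a single nucleus can have a silent allele, many mesodermal nuclei together should distinguish one locus from two. Without the balancer, the fathers transmit either the deficiency or a normal chromosome, giving about 30 embryos of each kind, fixed and stained together. The neighboring genes remain hemizygous in any cross using this deficiency, so the number strictly describes that deletion, but this does not favor another cage.

I am confident in the choice. She should first cross y w to the deficiency stock and collect the straight-winged sons, which are deficiency/+. Those males go into the collection cages with virgin y w females.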